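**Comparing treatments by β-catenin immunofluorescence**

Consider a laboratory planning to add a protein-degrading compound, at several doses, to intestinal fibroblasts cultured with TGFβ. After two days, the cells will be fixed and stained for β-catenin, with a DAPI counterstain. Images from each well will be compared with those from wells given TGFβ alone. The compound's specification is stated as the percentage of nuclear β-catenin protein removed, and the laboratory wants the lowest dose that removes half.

Nuclear intensity misleads when it stands in for Wnt activation, because TGFβ can increase β-catenin throughout CCD-18Co fibroblasts without canonical transcription. That response varies among laboratories, so activation claims need a local check using the nuclear:cytoplasmic ratio and AXIN2. This specification concerns only how much protein remains, which nuclear intensity measures directly. A ratio would hide an even loss from both compartments. Outline nuclei with DAPI, subtract secondary-only background, and express the nuclear signal as a percentage of the matched TGFβ-only wells. Choose the lowest dose that reaches 50% or less.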